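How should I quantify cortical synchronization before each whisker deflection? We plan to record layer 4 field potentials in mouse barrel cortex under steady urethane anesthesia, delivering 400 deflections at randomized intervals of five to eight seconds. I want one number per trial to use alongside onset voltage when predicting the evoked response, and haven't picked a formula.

Carryover from the previous deflection is the usual worry, but your intervals leave a two-second baseline well clear of that response.

Taking a standard index off the shelf means taking its assumptions too, and it can lose information if your conditions differ from those it was built for. That happens to the usual 1–5 Hz synchronization band in awake barrel cortex, where it understates predictability, probably because waking states differ over a broader frequency range.

Your mice, however, will be anesthetized. That is where the convention originated, and large slow fluctuations dominate the synchronized state under urethane.

Use the standard ratio. Take the spectrum of the two seconds before each deflection, divide 1–5 Hz power by 1–50 Hz power, and enter that with onset voltage. Fit on 70% of trials and report variance explained on the rest.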